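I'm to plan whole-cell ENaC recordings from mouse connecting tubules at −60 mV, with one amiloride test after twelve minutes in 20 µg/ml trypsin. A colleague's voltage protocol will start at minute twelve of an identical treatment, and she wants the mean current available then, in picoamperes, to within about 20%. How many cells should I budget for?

That's one late look at a triggered response, which misleads if the response fades and the reading is taken to represent its full size. Trypsin-stimulated current usually peaks within 3–5 minutes and then declines, probably through degradation, and late connecting tubule currents also creep up unaided. To measure activation, I'd cycle amiloride, divide the +3 minute current by the −1 minute current, and subtract the mean mock ratio.

But she wants the current at minute twelve. Whatever decline or drift my cells undergo, hers will too, so both belong in the answer.

I'll keep the single reading. For a 95% interval, I need roughly (2 × SD/margin)² independent cells. Guessing an SD of half the mean gives 25, which I'll spread across several mice.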